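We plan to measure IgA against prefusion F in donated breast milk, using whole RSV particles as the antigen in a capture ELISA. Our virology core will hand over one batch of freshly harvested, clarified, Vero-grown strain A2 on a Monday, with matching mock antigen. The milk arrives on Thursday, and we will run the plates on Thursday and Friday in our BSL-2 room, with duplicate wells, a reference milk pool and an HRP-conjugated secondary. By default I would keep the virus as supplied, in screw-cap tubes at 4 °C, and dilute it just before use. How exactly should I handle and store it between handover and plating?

What you need to preserve is the shape of F for three to four days. Particles need not be infectious to work in an ELISA, and microbial growth is unlikely in a cleanly harvested, refrigerated stock. Vero cells yield virus with largely truncated G, but that matters little when F is your target.

Prefusion F, however, is metastable, and wild-type A2 has nothing to stop it flipping irreversibly to the postfusion form. Cold slows this, but RSV keeps poorly in ordinary medium at 4 °C. I do not know how much prefusion F your batch would lose by Thursday, but I would not count on the loss being small. It would also be easy to miss, because postfusion F still binds plenty of milk IgA. Your duplicates would agree and the mock wells would stay clean. The reference pool could correct an overall drop in signal, but donors differ in their mix of antibodies, so it could not rescue those whose IgA mainly recognises prefusion epitopes.

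Freezing has its own cost, since slow freezing and repeated thawing damage RSV. Sucrose, rapid freezing and a single thaw largely control that damage, and also give you equivalent antigen on both days.

The refrigerator therefore carries the greater risk, that of quietly underestimating the very IgA you want. On Monday, keep the harvest on ice, gently mix in buffered sucrose to about 25% final, and dispense single-use aliquots into screw-cap cryovials. Snap-freeze them in dry ice and ethanol and store them at −80 °C, treating the mock identically. On each assay day, thaw a vial briefly at 37 °C until the ice just disappears, move it to ice, dilute in cold buffer without vortexing, and plate promptly, discarding the remainder. Include a few wells probed with a prefusion-specific antibody such as D25, with its matching secondary, to confirm that the conformation survived.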